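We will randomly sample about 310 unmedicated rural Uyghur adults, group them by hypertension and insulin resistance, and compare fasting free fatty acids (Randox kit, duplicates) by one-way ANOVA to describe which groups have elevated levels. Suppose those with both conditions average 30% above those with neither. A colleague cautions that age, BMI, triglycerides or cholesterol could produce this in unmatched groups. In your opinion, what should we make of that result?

The groups are unmatched, and people with both hypertension and insulin resistance will probably be older and heavier, with higher triglycerides. Whether that matters depends on the claim being made. Your aim is to describe which groups have elevated free fatty acids, and a random sample answers that directly. If greater fat mass accounted for the entire difference, the group with both conditions would still have levels 30% higher. Matching or adjustment would address a different question, namely whether the conditions are associated with free fatty acids independently of those traits. Your colleague's caution would become important if you claimed that, or claimed causation.

I would take the result at face value, provided the ANOVA and a suitable pairwise comparison, such as Tukey's test, support it. Report the group sizes, means and confidence interval for the difference, with age, BMI and lipids tabulated to characterise each group. You can then conclude that, among unmedicated adults in this rural Uyghur population, those with both conditions have fasting free fatty acids about 30% higher than those with neither.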